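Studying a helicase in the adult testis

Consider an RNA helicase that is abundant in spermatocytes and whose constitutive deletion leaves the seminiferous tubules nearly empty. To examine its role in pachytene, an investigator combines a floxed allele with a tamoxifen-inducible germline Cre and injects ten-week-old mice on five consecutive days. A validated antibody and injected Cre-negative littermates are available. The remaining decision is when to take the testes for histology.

Sample every two days from the last injection through day 8. On sections, count pachytene cells per tubule and score the fraction lacking helicase. Adopt the earliest day when most are negative and counts remain near control values.

Waiting weeks for divisions to dilute the protein can backfire. Even abundant proteins may vanish from nondividing spermatocytes within days. If those cells die unreplaced, cells that escaped deletion dominate, and both depletion and phenotype appear weaker. Timing is poorly established across genes, so extend sampling if counts hold while depletion improves.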